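When is a negative control a second treatment? Neuroscientists who label pain-responsive neurons give control mice saline. The restraint and puncture also activate neurons, and if labelling begins before that response fades, the painful stimulus stands out less clearly than it should.

Molecular biologists compare candidate splicing signals with a published neutral sequence. That sequence can harbour a short suppressing motif that nobody screened for, so candidates that really suppress appear to do nothing. Both controls were chosen for what they lack, and both have another way of moving the measurement.

Exercise.

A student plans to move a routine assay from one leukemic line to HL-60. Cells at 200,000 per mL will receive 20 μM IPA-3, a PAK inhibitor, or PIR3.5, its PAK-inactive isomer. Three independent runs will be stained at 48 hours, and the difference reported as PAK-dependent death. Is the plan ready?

Solution. Lacking activity against PAK does not make a compound inert, and any other lethal activity will inflate the baseline. PIR3.5 corresponds to the suppressing insert. As a matter of observation, still unexplained, it kills around nine-tenths of HL-60 at this dose, while IPA-3 kills about a third. The student would obtain a negative value and might conclude that blocking PAK protects cells.

Validation does not transfer between lines. Run vehicle and both compounds at 5, 10 and 20 μM in HL-60, and plan an unrelated inhibitor and genetic depletion from the outset. Report the isomer's toxicity without subtracting it or calling IPA-3 nonspecific. Exposure may not transfer either, so measure unstained cells after one hour (405 nm excitation, 450 nm emission), subtract untreated fluorescence, and divide by cell diameter cubed.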